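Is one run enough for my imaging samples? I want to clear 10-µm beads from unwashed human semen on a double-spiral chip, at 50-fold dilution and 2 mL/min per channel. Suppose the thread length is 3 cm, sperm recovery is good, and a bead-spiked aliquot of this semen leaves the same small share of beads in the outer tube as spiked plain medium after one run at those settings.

Yes, one run will do for this specimen.

The case to watch for is viscous, unwashed semen pushing the beads outward while the sperm focus normally. In highly viscous samples, most beads then end up in the sperm tube on the first pass, even after 50-fold dilution, and the answer is to rerun the outer fraction for about four passes, discarding the inner. The shift occurs at intermediate viscosity too, so a 3 cm thread alone would have been a reason to look.

Your comparison with plain medium answers that question directly. An affected sample would put a much larger share of its beads in the outer tube than medium does. Equally low carryover, with the same semen at your working dilution and flow, means the shift is absent under the conditions you will use. Further passes would cost time and some sperm with no failure to correct.

Keep those settings, note bead carryover along with recovery, and take the first outer collection to the microscope.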